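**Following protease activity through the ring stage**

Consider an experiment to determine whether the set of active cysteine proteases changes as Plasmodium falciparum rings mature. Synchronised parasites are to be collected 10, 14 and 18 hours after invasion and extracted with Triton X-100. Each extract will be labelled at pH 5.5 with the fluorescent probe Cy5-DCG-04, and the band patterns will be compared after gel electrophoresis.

Direct dilution of the probe from DMSO gives a misleading profile. In these extracts, the standard ethyl ester marks various proteins, of which only a few are active cysteine proteases. Specificity improves when the probe is first held for 1 h in 10 mM NaOH and 10% DMSO. Each extract is then labelled for 1 h with 1 µM treated probe, alongside a portion preincubated for 30 min with 10 µM ALLN. At every time point, a band is scored as an active cysteine protease only if the inhibitor eliminates it.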